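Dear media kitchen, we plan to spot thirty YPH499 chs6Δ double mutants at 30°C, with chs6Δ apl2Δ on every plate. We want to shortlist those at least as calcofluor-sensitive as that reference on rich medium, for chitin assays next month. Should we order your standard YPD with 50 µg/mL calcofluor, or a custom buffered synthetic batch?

A single customary test strength can leave weak responders looking like nonresponders. With these plates, a chs6Δ strain that has regained only some chitin can appear completely resistant. People seeking such strains need synthetic complete medium at pH 7.0 with 50 µg/mL dye, since doubling the dose on YPD can inhibit mutants with no extra chitin.

That costs you something only if you want the weak ones. Your cutoff is chs6Δ apl2Δ, a strong suppressor that the standard plate detects. Some partial suppressors may well go unseen, but they would miss your shortlist anyway.

Order the standard YPD with 50 µg/mL. Spot tenfold dilutions, score on days two and three, and take forward the strains inhibited at least as much as your reference.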